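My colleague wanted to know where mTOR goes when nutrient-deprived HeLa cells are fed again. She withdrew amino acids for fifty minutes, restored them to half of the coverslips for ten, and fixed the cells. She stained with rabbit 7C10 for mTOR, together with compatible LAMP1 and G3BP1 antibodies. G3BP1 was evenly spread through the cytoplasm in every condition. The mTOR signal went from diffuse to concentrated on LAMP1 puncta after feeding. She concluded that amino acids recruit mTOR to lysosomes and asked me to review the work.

Her design suits the experiment. A lone mTOR antibody becomes misleading when cells contain stress granules, as they do after arsenite, and someone tries to describe both granule and lysosomal pools. Clone 7C10 can miss the former, which then calls for a different antibody on a matching coverslip. In her cells, however, G3BP1 remained diffuse throughout. There are no visible granules to examine, and the recruitment she describes is what 7C10 detects well. She can finish with the usual analysis.

First, she should confirm that starved and refed samples were stained together and imaged at the same unsaturated settings. Single-stain controls will show whether LAMP1 fluorescence leaks into the mTOR channel.

Next, she should outline each cell and segment its lysosomes using LAMP1, applying one thresholding rule to all images. Segmenting on mTOR would favor the very puncta she hopes to find.

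She should then subtract background and calculate, cell by cell, mean lysosomal mTOR intensity over mean intensity in a nearby band of cytoplasm. Diffuse staining will give a value near one, and recruitment will raise it. The comparison should be made across independently prepared cultures, since cells sharing a coverslip are not independent repeats.

For specificity, she should include the routine mTOR knockdown, unless the lab has already done it under these staining conditions. The puncta should fade. Removing RagA and RagB is an optional further control, and should leave mTOR diffuse despite feeding.

Last, she should keep her conclusion as worded, because it claims lysosomal recruitment and nothing beyond it. A statement about complex composition would require Raptor data, and one about kinase activity would require a readout such as S6K phosphorylation.

Provided the measurements bear out the images, I would accept the figure with 7C10 as its only mTOR antibody.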